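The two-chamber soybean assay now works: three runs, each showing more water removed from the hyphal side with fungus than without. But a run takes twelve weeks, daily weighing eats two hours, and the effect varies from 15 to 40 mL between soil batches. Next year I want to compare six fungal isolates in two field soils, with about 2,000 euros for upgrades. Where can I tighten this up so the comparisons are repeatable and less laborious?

I would standardise the soil first and spend most of the money on automatic weighing. Collect enough of each field soil for the whole year, then sieve, mix and sterilise it as one lot. Pack by dry mass to a fixed density, and add back a common microbial filtrate. Get a retention curve for each soil and start measurements at the same matric potential, because equal water contents can mean very different water availability. That may well explain much of your batch variation.

If mesh divides your chambers, test it too. Drying loam can lose contact with mesh, so hyphae may only restore flow that undivided soil would allow anyway. Dry replicate fungus-free cores of each soil from the top, with and without mesh at mid-height, logging weight and tensiometers above and below. A larger potential difference with mesh at similar flux, within your assay's moisture range, indicates a barrier. If so, compare controls and isolates with both baselines, counting only drying beyond the no-mesh prediction as evidence of extra benefit.

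Six isolates plus an uninoculated control in two soils make 14 treatments. Run three blocks with two replicates of each, giving 28 units at a time and six replicates overall. Starting blocks three weeks apart lets them share equipment and finishes everything in about eighteen weeks. Include your current fungus as a reference if it isn't among the six, and use the variation within your existing runs to check whether six replicates is enough.

Load cells with HX711 boards and a few loggers should cost roughly 800 to 1,000 euros for 28 positions. Allow another 400 for retention measurements and keep the rest for chambers and spares. Test four first, logging a dummy weight alongside them, since temperature drift and creep can rival your signal. The hyphal chamber must be mechanically independent to be weighed separately. If yours isn't, use soil-calibrated moisture sensors there instead. The cheapest fallback is a balance linked to a barcode scanner, used every two or three days.

To shorten runs, try transplanting precolonised seedlings and confining intensive measurements to the final two weeks. Use spare units to confirm that hyphae have crossed before cutting any time, as an early harvest penalises slow isolates.

Finally, cover the hyphal side against evaporation, and record leaf area, colonisation, hyphal length and water content in both chambers at harvest. Those will help you tell whether an isolate moves more water, makes more hyphae or simply grows a thirstier plant.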